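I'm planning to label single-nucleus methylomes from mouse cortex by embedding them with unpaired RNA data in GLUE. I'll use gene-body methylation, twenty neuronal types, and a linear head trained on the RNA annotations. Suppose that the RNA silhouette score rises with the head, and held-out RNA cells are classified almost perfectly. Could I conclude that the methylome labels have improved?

Both scores come from the modality that received the training signal, and your claim concerns the one that didn't. An objective that separates one set of points will naturally flatter that set. Meanwhile its correspondence with the other set can deteriorate, probably because the new geometry follows distinctions that they don't share. So your RNA scores could climb while methylome assignments got worse, and you'd pick the poorer model.

No, then. In RNA-to-ATAC transfer, such a head usually gives no gain and tends to reduce GLUE's accuracy. I'd suspect the same for methylation, though that needs checking. Annotate some methylomes independently, and compare mean recall across shared types with the head on and off, keeping seeds and readout fixed. Tune and evaluate on different mice. Until you see a gain larger than run-to-run noise, use the unsupervised embedding and transfer labels from the 30 nearest RNA cells.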